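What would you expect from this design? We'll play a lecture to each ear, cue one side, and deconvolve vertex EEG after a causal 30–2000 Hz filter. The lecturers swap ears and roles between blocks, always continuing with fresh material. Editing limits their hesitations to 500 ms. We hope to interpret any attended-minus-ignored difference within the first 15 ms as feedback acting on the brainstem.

You may get a difference, but it wouldn't establish feedback. You are treating a lag in a computed waveform as a travel time. That fails when the computation redistributes large, slow responses, which can then appear earlier than any nerve could deliver them.

Whenever a lecturer hesitates for half a second, cortex responds to the stop and to the restart, by an amount that depends on attention. Deconvolution turns this into a drift beginning before zero and continuing through your window. You can't assume your filter removes it, and only your own negative lags will show its direction. Whether a true effect remains with one talker per ear is unresolved.

To make the result interpretable, identify silences longer than 490 ms in each ear's audio. After filtering, replace the EEG with zeros during all of them, including when the other lecturer is talking, and use that version for both deconvolutions. Confirm that the baselines meet before comparing wave V at 4–9 ms.

Also drop the fresh material. Passages from one speaker can differ in response size by up to about twofold, so play each in the same ear once cued and once uncued, counterbalancing which comes first.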